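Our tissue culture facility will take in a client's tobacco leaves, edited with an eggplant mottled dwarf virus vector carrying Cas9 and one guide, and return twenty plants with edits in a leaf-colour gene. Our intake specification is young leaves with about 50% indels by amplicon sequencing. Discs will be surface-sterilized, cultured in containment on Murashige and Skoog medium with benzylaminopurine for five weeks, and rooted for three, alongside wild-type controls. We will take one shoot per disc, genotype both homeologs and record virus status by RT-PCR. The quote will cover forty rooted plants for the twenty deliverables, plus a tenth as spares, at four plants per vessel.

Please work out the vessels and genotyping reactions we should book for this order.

On your assumptions, 44 plants need 11 rooting vessels, 88 genotyping reactions and 44 RT-PCRs. Four wild-type plants bring that to 12 vessels, 96 reactions and 48 RT-PCRs, excluding disc culture and assay blanks. My concern is the assumption that a leaf with 50% indels will yield about 50% edited shoots.

That conversion works when edited and unedited cells regenerate equally well, as they roughly do once a transient editing reagent has gone. Here the edited cells are largely those carrying a replicating rhabdovirus, which will persist in the discs and can disturb growth. If infected cells form shoots poorly, your medium will favour the uninfected, mostly unedited cells between them. You could get forty healthy plants and very few edits from leaves that met the intake specification. I cannot tell how strong that selection will be, but 10% spares would not cover much of it. Wild-type controls would regenerate normally, and RT-PCR on finished plants would reveal the problem only after eight weeks.

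The other risks seem smaller. One shoot per disc avoids counting siblings, and assaying both homeologs distinguishes partial from complete edits. Loss of pigment could weaken full knockouts, but sucrose medium should sustain them, and the order asks only for edited plants. Surface sterilization should handle ordinary contamination, although it will not touch the virus.

I would hold the firm quote and first run the client's leaves on your medium with and without ribavirin, at about 20 mg/L as a starting point. Suppressing the virus should let already edited cells regenerate, though it may slow growth. Book 24 discs per arm, which is 12 vessels at four each, and up to 96 genotyping reactions on the five-week shoots, plus your usual controls. Then size the order from the better arm's edited shoots per disc, keeping the 12-vessel rooting booking only if comfortably half its shoots carry edits.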